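What else does your blocker change? Excess unlabelled antibody fragment should displace a labelled one only from its receptor. When the labelled fragment carries a cell-penetrating peptide, binding can fall on nominally receptor-negative cells too, possibly through lost nonspecific contacts, which inflates the specific share.

Aminooxyacetate should lower bacterial hydrogen sulfide by inhibiting an enzyme that makes it. It can raise it instead, probably by also inhibiting related enzymes that use sulfide up. In each case, two actions arrive as one number.

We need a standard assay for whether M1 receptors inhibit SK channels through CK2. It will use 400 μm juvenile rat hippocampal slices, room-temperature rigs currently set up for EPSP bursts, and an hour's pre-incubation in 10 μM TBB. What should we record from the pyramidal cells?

EPSP decay would also merge two actions, with TBB as the blocker and an SK-independent conductance in place of nonspecific binding or sulfide consumption. CK2 inhibitors can slow decay even in apamin. TBB may thus mask an agonist that still inhibits SK, while normalization hides the shifted baseline, and CK2 is wrongly implicated.

1. Check locally, since labs disagree, by washing TBB on after apamin for 20–30 minutes.
2. Make SK tail current the assay, using perforated patch, 1 μM TTX and 10 μM XE-991.
3. Step from −50 to +10 mV for 100 ms at baseline, in agonist and in 100 nM apamin.
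4. Calculate the fraction of apamin-sensitive current remaining, and credit CK2 only if inhibition moves it toward 1 relative to vehicle.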